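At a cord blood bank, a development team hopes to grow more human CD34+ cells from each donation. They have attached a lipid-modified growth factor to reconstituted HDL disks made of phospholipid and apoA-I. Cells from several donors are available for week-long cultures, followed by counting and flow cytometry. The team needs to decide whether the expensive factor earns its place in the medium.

**1. The usual approach compares loaded disks with buffer, which confounds factor and carrier. Why does that matter?**

The carrier may supply some of the growth. In cultures of sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells, disks without cargo can raise both total and LSK counts while β-catenin shows no detectable stabilization.

**2. Should empty disks therefore help human cells, or suppress them as HDL can in vivo?**

The team must test this. Suppression in mutant or fat-fed mice, or during LDL stimulation, does not predict what disks do alone. The evidence for expansion is itself slim, and human cells, serum-free medium, or richer cytokines could change the direction. Titrate empty disks for the entire week.

**3. How should the factor's value be calculated?**

Split each donor's cells among buffer, empty disks, and loaded disks. Equalize disk composition, lipid and apoA-I doses, residual detergent, and feeding. Record viable totals and multiply by the viable CD34+ fraction for absolute numbers. For both counts, empty ÷ buffer measures the carrier, while loaded ÷ empty measures what the factor adds. Analyze these paired by donor.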